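A tsetse fly's abdomen reportedly holds trypanosome DNA for days after an infected blood meal. PCR on the whole fly therefore scores parasites that were only swallowed as an infection. Testing the head, where the residue clears quickly, gives a better proxy.

Surveys of fungus-farming ants meet a similar difficulty. Grinding a whole ant mixes its surface bacteria with nearly identical gut bacteria, so a species can be assigned a surface partner that it lacks. In both surveys, extraction erases the boundary on which the claim depends.

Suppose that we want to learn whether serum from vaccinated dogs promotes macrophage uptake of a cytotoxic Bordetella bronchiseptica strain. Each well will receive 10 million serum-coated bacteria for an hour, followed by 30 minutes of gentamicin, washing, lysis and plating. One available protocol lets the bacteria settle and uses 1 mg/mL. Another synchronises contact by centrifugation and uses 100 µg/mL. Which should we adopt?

Here too, a claim about one compartment rests on an extract of everything, and whatever remains next door will be added in. The lysate corresponds to the ground insect, and living bacteria on the macrophage surface to the blood meal or gut flora. Uptake will be overstated, and a serum that merely increases attachment could seem to promote engulfment. Since no blade can separate these compartments, the antibiotic must do so completely.

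The first protocol is the better start. A half-hour kill of B. bronchiseptica can require about 1 mg/mL, tenfold the customary enteric dose, and with intracellular recovery as low as 0.01% of input, rare survivors matter. Evidence for that dose is narrow, so test 0.25 to 2 mg/mL against the full inoculum in cell-free assay medium. Wash, plate the whole sample, and adopt the lowest dose that reproducibly yields nothing. Leave out centrifugation, which speeds cytotoxic damage and admits drug to the cells, and confirm before lysis that lactate dehydrogenase release is no higher than in uninfected wells.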